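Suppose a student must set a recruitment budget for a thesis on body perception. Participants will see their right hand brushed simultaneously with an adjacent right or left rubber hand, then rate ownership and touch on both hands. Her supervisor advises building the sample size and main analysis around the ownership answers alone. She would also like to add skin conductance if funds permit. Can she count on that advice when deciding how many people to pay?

**1. Can she rely on analysing ownership alone?**

Yes. In this arrangement, a left rubber hand reduces ownership while ratings of touch on both hands remain high. Ownership alone can detect a difference that the average of the two misses. She should make it her primary outcome, compare the conditions with a paired test, and report touch separately. Her questionnaire should include a side-neutral statement such as "The rubber hand felt like mine".

**2. How many participants does that require?**

Using dz = 0.6 as a rough planning value, she needs about 25 for 80% power. That figure applies to ownership ratings, so she cannot assume the same power for a score diluted with touch.

**3. Would that budget also cover skin conductance?**

No. Comparing responses to a threat to each rubber hand offers an independent check, but the evidence for a side difference on that measure is marginal, so she should assume about 0.4. She should budget for roughly 50 people if she includes it, and about 25 if she uses only ratings.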